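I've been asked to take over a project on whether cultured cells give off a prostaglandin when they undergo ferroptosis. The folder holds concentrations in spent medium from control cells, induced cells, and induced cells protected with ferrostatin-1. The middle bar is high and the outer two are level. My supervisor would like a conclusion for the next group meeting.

What would ferrostatin do without the inducer? I can't tell from these bars. If it lowers healthy cells' output, the third bar could conceal an undiminished fold increase. I need a rerun with inhibitor alone, then an interaction test on logged concentrations. I'll believe the rescue if protected over inhibitor-only is about one and clearly smaller than induced over control. I also need medium incubated without cells, and induced cultures must exceed it, or I may be counting unconsumed lipid as secretion. At the meeting, I'll call dependence unresolved.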